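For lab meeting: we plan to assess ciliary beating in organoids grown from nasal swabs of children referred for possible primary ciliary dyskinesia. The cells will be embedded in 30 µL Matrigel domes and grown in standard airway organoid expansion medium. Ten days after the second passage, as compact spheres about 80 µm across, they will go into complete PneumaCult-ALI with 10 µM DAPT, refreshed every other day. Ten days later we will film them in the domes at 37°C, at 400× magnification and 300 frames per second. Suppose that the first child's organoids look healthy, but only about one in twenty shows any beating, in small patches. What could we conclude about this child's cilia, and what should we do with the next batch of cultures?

My first thought is that scarce beating fits primary ciliary dyskinesia, but an organoid can be still because its cilia are immotile, because it has none, or because I cannot see them move.

Could the filming be responsible? At 37°C and 300 frames per second, normal beating should be easy to capture, and some patches do register. Could the cultures be dying? They look healthy, although healthy basal or secretory cells would look fine too.

Differentiation is harder to dismiss. DAPT favours ciliated cells, but ten days is short, and these are passaged nasal cells submerged in Matrigel, using a medium designed for an air interface. They also started as compact spheres. Their apical surfaces should face inward, so a small or mucus-filled lumen could hide or restrain working cilia. Small beating patches are what I would expect from early, sparse ciliation.

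Would a healthy donor settle it? Poor beating there would implicate the method, but good beating would not establish disease in this child, whose swab may have yielded fewer or more inflamed progenitors. I also cannot dismiss disease, since some forms reduce cilia number and others leave residual movement.

So I can conclude only that some of this child's cells make cilia that move. The one-in-twenty figure neither supports a diagnosis nor excludes one.

For the next batch, including this child's cells, I would expand as before, dissociate onto permeable inserts and differentiate at an air-liquid interface for about 28 days. I would then wash off mucus and film beat pattern and frequency at 37°C. My two precautions would be a healthy nasal donor at matched passage, and staining for acetylated tubulin and FOXJ1, including the present organoids, to separate absent cilia from stationary ones.

I think poor ciliation in the domes is the likeliest explanation and expect many more ciliated cells on inserts. I am moderately confident of that, while whether they will beat normally remains open.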